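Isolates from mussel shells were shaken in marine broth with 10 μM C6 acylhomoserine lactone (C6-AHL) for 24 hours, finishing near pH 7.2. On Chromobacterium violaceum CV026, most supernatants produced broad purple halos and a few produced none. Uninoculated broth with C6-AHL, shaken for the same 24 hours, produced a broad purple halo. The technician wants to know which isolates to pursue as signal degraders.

Dismissing the blank wells as medium artifacts would discard reasonable candidates. That problem arises when a medium erases the response by itself, as seawater R2A or casamino acids media can, and it calls for incubating pelleted cells in phosphate-buffered saline. Halo loss reflects the medium's effect plus the culture's effect. Here, fully incubated sterile broth kept a strong halo, so the loss belongs to the cultures and no transfer is needed. Score the plates as they stand, and take the isolates without halos forward to the usual heat-killed controls and mass spectrometry.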